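Can a method of inspection create the absence that it reports? A protein complex treated with the cross-linker DSSO may run as two halves on a native gel although it remains whole in solution. The reagent possibly weakens a contact, which electrophoresis then breaks. In general, a preparation displays only those associations strong enough to endure it.

Consider a worked case.

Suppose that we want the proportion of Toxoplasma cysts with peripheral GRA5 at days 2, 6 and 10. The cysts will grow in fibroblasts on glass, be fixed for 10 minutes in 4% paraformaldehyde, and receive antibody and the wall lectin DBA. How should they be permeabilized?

Permeabilization also tests the strength of an association. The detergent corresponds to the gel, and GRA5's hold on the membrane to the weakened contact. Any loss will lower the proportion and could be read as movement into the matrix. The analogy cannot say which age will suffer, but in these cysts it is the oldest.

Because sensitivity changes during maturation, even 0.01% saponin, left in the buffers, can strip GRA5 from over half of day-10 cysts. Apply it just once, for 10 minutes, then block, stain and wash without detergent. Score GRA5 on these coverslips, finding cysts by transmitted light and a bradyzoite marker, since the pulse gives no DBA staining at days 1 to 3. At each age, keep a second coverslip in saponin throughout, which will reveal the day-2 wall.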